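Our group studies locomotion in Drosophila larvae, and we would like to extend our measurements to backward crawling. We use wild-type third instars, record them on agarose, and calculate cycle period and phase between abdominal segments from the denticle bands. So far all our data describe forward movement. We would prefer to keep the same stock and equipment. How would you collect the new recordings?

The usual approach is to wait for reversals or poke the head, but neither supplies many consecutive cycles. Spontaneous retreats are scarce and mostly one or two waves long, and a poke soon wears off.

Instead, constrict the thorax with a single strand teased from dental floss, and let the larva wear it throughout filming. Expect backward bouts of 3–10 waves. Try an overhand knot in front of the first abdominal denticle band, pressing into the body without breaking it. The tension is not standardized, so pilot it, tightening if reversals fail to appear and using a fresh, more loosely tied animal if peristalsis halts.

Use an inverted dish of thin 0.8% agarose, allow 30 seconds, and take 1–2 minutes of video at 30 frames per second. Run your existing analysis on straight bouts containing three waves or more.

Limited evidence suggests that abdominal phasing matches the isolated nervous system's. Still, report the crawling as constriction-induced, and draw no conclusions about natural speed, reversal frequency or thoracic motion.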